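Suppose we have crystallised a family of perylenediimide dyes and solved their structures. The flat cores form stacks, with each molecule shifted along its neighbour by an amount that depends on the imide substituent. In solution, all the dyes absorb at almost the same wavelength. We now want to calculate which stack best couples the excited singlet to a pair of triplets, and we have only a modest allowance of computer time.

You will be tempted to replace every substituent with hydrogen, since the frontier orbitals have nodes at nitrogen. But that argument concerns one molecule, and a coupling involves two. Slide the upper molecule about three ångströms lengthwise and barely sideways. Its chain can now rest above the lower core. Deleting that contact, as even methyl does, can put the coupling out by up to roughly twofold, in either direction, and swap your winners.

So inspect before you cut. Where a chain touches, retain everything through the touching atoms, at least an ethyl group, in the crystal geometry. Build the dimer states from ground, singlet, triplet, cation and anion monomers, letting both charge-transfer configurations mix into the initial and final states separately. With Hamiltonian elements H and overlap S, calculate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²) for each exciton.

This contact picture is inferred from a narrow range of computed geometries. Therefore, check each such packing against its whole substituent, extend your fragment if necessary, and believe only differences well beyond the remaining error.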